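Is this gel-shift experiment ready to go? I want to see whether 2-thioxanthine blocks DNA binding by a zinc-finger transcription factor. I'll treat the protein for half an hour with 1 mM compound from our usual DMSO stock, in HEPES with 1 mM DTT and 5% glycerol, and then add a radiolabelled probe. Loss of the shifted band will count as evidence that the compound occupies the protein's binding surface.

Best answer: People often ask whether the compound quenches the signal, but that doesn't apply to a radioactive probe.

I'd look instead at using lost function as proof of occupancy. A reactive by-product in a stored solution can destroy function too, and a scavenger that intercepts only some of it allows the harm to build throughout the incubation.

Your zinc-bound cysteines are the possible victims, and your DTT only equals the compound in concentration. In the glycosylase Fpg, these preparations oxidise the finger through a disulfide that appears in DMSO, while pure thione is inactive at 400 µM. Equimolar thiols offer that finger little protection. I can't say that your protein is equally susceptible, but if it is, you would report a ligand when you had an oxidant.

Hold the gel until you've checked the stock by LC-MS and made fresh, DMSO-free compound for comparison. Measure zinc release rates with 100 µM PAR dye at 500 nm over an hour, leaving out EDTA. In both that assay and the gel, compare no reductant, 1 mM DTT and 5 mM TCEP, each with its own compound-free control.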